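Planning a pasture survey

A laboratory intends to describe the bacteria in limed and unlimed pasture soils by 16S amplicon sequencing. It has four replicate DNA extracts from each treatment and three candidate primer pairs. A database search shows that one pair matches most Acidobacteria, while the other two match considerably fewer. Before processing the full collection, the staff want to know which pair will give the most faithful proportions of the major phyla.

Amplicon reads are shares of a total, so each group's result depends on its competitors. If p is the starting share of gene copies and a is fold amplification, the read share of group i is pᵢaᵢ / Σ(pⱼaⱼ). Any group that amplifies better than the community average gains share. Database coverage merely counts reference sequences passing a cutoff. Poorly covered Acidobacteria could therefore be overrepresented if annealing is permissive, competitors match worse, or local lineages differ from the references.

1. Score every pair against a current database using both plain mismatch counts and PrimerProspector's weighted scores. Keep pairs with predicted gaps in the running.

2. Sequence the same replicate extracts with all three pairs under the intended survey conditions.

3. On those extracts, run qPCR for Acidobacteria, the other dominant or flagged groups, and total bacteria, preferably with two total assays. Use plasmid standards, and check efficiencies and melting curves. Divide group copies by total copies.

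4. Divide each read share by its qPCR share. This is the decisive test: ratios above one indicate excess and ratios below one indicate deficit, provided the departure exceeds replicate variation. Examine all groups together, because one inflated group depresses the others.

5. Calculate the rank correlation between read and qPCR shares, and see which scoring method better anticipated the reads. Plain counts may do better.

6. Classify the reads in each length peak before tightening size selection. Many Alphaproteobacteria give shorter products across V3.

7. Choose the pair that best combines qPCR agreement, richness at equal depth, reproducibility, and few organelle reads.

The evidence for such reversals is limited and establishes neither a mechanism nor a correction factor. Mismatches near the 3′ end can still cause losses, and stricter annealing may make gaps matter more. Since qPCR has biases too, check important disagreements with a mock community or shotgun sequencing.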